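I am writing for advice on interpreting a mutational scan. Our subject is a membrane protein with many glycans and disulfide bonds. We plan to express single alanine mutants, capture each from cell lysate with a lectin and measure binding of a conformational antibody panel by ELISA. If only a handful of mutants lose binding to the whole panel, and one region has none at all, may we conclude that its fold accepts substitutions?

That result alone would not support the conclusion. Antibody binding describes the protein as you prepared and assayed it. In the E2 back layer of hepatitis C E1E2, lectin-capture ELISA flags far fewer mutants as globally misfolded than flow cytometry of fixed, permeabilized cells does, although the formats appear to agree in most other regions. The reason is unknown, and neither is established as the better measure of folding. Your protein may or may not show a gap, so test a sample before repeating the library.

1. Choose about ten mutants that passed, including buried and conserved positions in the region. This choice matters most, because your claim rests on the passes, and rechecking only failures cannot challenge it.
2. Titrate every antibody against wild type into the linear range of each assay. For cytometry, start at 0.33–2.0 μg/ml and look for signal above five times background.
3. Prepare replicate transfections, including wild-type, mock, known misfolded and expression controls, and divide each between the two assays.
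4. Run the ELISA at both your usual and the linear-range dilutions. For cytometry, fix in 4% paraformaldehyde, permeabilize with 0.1% saponin and use the same panel.
5. Calculate percent binding as 100 × (mutant − mock)/(wild type − mock). Within each format, flag possible global misfolding when every conformational antibody is below 50%.

Name the format whenever you state a result, and remember that a mutant passing both can still lose function.

Then let the sample decide. If the calls agree, keep the ELISA and spot-check the important mutants. If dilution removes a disagreement, adopt the diluted conditions. If disagreement persists, retest the region in both formats, label the discordant mutants format-dependent and make no claim of tolerance until an independent stability or functional assay backs it.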